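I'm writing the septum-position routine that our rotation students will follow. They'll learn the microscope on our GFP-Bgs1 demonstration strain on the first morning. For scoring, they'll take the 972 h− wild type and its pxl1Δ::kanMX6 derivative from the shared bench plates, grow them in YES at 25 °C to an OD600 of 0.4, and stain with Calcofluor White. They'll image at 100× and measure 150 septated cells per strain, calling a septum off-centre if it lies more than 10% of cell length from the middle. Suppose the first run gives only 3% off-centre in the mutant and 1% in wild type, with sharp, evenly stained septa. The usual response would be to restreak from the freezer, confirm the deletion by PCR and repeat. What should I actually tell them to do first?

Those percentages amount to four or five mutant cells against one or two wild-type cells, so the strains are indistinguishable. Loss of Pxl1 should let rings slide and misplace septa, and 150 cells should reveal a substantial defect. Sharp, even staining argues against a detection problem. A 10% cutoff is about 1.4 µm in a typical 14 µm dividing cell, which is easily measured at 100×, although it will miss smaller shifts. Growth in YES at 25 °C is ordinary, and the phenotype is not restricted to high temperature.

A suppressor could have accumulated on the bench plate, and restreaking would address that. But restreaking and PCR are the natural response when an experienced person has handled the right strain and it has changed. Here, beginners are using shared plates just after handling a third strain, which should place its septa essentially normally. If they picked or mislabelled the GFP-Bgs1 strain, Calcofluor alone would give just this result. That is only a possibility, but this particular mix-up can be seen in minutes, because neither scoring strain should contain GFP. Regrowing would take days and could repeat the same handling error. A G418 plate would be slower than looking, and ambiguous if the demonstration strain also carries kanMX.

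I can't say a swap is the most likely cause, but I am confident it is worth checking first. I'll tell them to keep the scored cultures and view unstained cells from the supposed mutant in the GFP channel, beside wild type and the demonstration strain at the same exposure. Green septa and tips would mean the demonstration strain is in that culture, and they should restart from a verified mutant stock. No signal excludes only that mix-up, and they should then restreak from the freezer, confirm the deletion by PCR and repeat.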